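A neurobiologist would naturally assume that stripes of guidance protein concentrated enough to repel one kind of neuron are adequate for testing another. Yet a second population can lie evenly across them, probably receiving too little signal to stop migrating, and gather on stripes five times stronger. Conditions that suit a strong response can make a weaker one look absent.

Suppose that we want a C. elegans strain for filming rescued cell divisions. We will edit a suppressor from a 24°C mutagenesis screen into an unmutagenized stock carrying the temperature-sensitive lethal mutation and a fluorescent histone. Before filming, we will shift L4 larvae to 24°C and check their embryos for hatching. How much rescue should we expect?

Like the stripe concentration, 24°C is known to work for one subject and is being applied to another. The isolate passed that test with its entire mutagenized genome, whereas the imaging strain receives one change. Its embryos may improve and still die, making a useful strain seem worthless.

A true suppressor can give almost no rescue alone at the screening temperature, probably because other variants helped the isolate. Here sensitivity comes from slight cooling, and half a degree can suffice. Compare the unedited stock, isolate and edited lines at 24, 23.5 and 23°C, measured at the plates, and film where edited lines clearly outhatch the unedited stock.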